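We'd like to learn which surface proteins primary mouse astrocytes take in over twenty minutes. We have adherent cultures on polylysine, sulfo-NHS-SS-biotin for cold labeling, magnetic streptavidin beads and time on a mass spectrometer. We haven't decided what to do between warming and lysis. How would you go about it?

Lysis will mix two identically tagged populations. Once a boundary is destroyed, anything left over from the wrong side becomes indistinguishable from your sample.

You will need to cleave the outer biotin, but survivors could put purely surface proteins on your list. Their number varies among labs even in HeLa cells, so astrocytes need their own check.

Chill, strip three times with fresh 300 mM MesNa, and quench with 5 mg/mL iodoacetamide. Measure uptake beside a never-warmed, stripped dish. If that dish retains a troublesome share of the warmed signal, add 25–50 µg/mL free streptavidin for 30 minutes on ice, while membranes still shield the interior. Confirm by staining that background drops and internal label stays. Wash five times before lysis to protect recovery, and subtract an identically prepared never-warmed control from each peptide's peak area.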